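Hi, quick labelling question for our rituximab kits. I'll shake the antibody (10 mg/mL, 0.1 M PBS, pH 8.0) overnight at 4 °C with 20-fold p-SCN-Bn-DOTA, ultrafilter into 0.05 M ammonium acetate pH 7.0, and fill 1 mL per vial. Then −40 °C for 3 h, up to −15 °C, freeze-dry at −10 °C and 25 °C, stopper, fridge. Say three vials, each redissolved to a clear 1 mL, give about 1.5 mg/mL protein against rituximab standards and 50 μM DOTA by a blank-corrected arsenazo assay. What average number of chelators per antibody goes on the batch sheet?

The average is the molar concentration of bound DOTA divided by that of antibody. At about 145 kDa, rituximab at 1.5 mg/mL is 10.3 μM, so 50 μM DOTA gives a ratio of about 4.8. Both measurements come from the same redissolved solution, so dilution or loss of conjugate since the 10 mg/mL starting point cancels.

Unconjugated chelator deserves a look, because arsenazo assays respond to free and bound DOTA alike. If about five of the twenty equivalents attach, fifteen remain to be removed. Inflating the ratio by 0.5 would require roughly 3% of those to survive ultrafiltration. The small chelator passes freely through the membrane, and an ordinary exchange of three tenfold rounds leaves roughly 0.1%, or about 0.02 per antibody. This would matter only if the exchange were cut to something like a single spin.

Chain breakage during conjugation or drying is another possibility. However, isothiocyanates add to amines without cutting the backbone, and one night at pH 8 and 4 °C is mild. Freeze-drying without a protective sugar is more likely to cause some aggregation than cleavage, and clear redissolution argues against gross precipitation. Even if some fragments or soluble aggregates formed, their protein and attached DOTA would remain in the vial and be counted, leaving the average essentially unchanged. Monomer content and CD20 binding are separate release measurements.

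The batch sheet should read approximately 5 DOTA per antibody (calculated value 4.8, from 50 μM DOTA and 1.5 mg/mL protein at 145 kDa). That corresponds to about a quarter of the added chelator coupling, which is reasonable for these conditions.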